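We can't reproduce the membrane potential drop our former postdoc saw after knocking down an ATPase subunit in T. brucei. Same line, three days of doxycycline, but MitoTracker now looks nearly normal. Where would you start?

I would start with a western blot for the subunit, because T. brucei RNAi lines often lose their response with passage. Bloodstream cells can also maintain their potential with a small fraction of their ATPase, so slightly weaker depletion can erase the phenotype.

These are the causes I would consider, in order:

1. The knockdown has weakened. Thaw the earliest stock, restore all selection drugs, and induce with fresh doxycycline at 1 µg/ml. Use tetracycline-free serum, since leaky expression selects for escapers and can deplete your uninduced control. Loss of a previously seen growth defect is a strong clue.

2. The stain is hiding the drop. Excess MitoTracker gives potential-independent signal, and MitoTracker Green is unsuitable for this measurement. Check the postdoc's exact dye and whether cells were fixed. I would use 25 to 60 nM TMRE for 30 minutes in medium at growth temperature, then analyze live cells by flow at matched density.

3. The timing has shifted. Depletion may now be slower, or escapers may be taking over by day three. Sample daily through day five, keeping cultures in log phase.

4. The original conditions differed. Check the medium, serum and life stage. Procyclic cells generate potential through the respiratory chain, so ATP synthase loss need not lower it and can initially raise it. Also inspect the old flow files, since including dying cells can create an apparent drop.

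One experiment should separate most of these. Run early and current stocks with and without doxycycline, taking protein and TMRE samples together. Include 20 µM FCCP and, for bloodstream cells, about 1 µg/ml oligomycin. If FCCP barely lowers the signal, fix the staining. If the protein persists, reclone or retransfect.

If both depletion and controls are convincing, titrate oligomycin during staining to expose reduced reserve in bloodstream cells. Should fresh clones still hold their potential, I would treat the original result as unconfirmed.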